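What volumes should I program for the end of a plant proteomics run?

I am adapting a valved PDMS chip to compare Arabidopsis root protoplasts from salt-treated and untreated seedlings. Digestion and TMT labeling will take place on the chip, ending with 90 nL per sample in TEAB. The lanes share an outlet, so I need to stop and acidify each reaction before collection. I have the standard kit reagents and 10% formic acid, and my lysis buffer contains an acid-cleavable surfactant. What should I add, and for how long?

**Accepted answer**

You need one more reagent, 200 mM Tris at pH 8, to use in place of the kit's hydroxylamine. Following hydroxylamine with formic acid inside PDMS can darken the channels and create bubbles that push sample around or block flow. The gas is easily blamed on bicarbonate from TEAB, but a Tris quench avoids the problem with TEAB still there. Make that change before touching the buffer or pressure.

Each addition is current volume × target / (stock − target), which gives this program:

1. Let labeling run for one hour.
2. Add 90 × 50 / (200 − 50) = 30 nL of Tris. This supplies 50 mM of primary amine to use up the remaining TMT.
3. Shake for one hour. Mixing alone can take around 20 minutes on a chip, so do not reuse the kit's 15-minute timer.
4. Add 120 nL of your formic acid to reach 5%. Each lane must now accommodate 240 nL.
5. Hold at 40 °C for 55 minutes to cleave the surfactant.
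6. Collect, pool and desalt on C18.

Upstream, treat the channels with 0.01% dodecyl maltoside for an hour, then rinse and dry them. An albumin coating soaks up tag and can cost you most of your identifications. Leave protease inhibitors out of the digest. Make up TMT at the last moment in 10% acetonitrile with 100 mM TEAB, because neat acetonitrile quickly disappears through PDMS.

The bubbling has only been described qualitatively on one platform, its mechanism is unproven, and these Tris conditions may not be optimal. Before spending protoplasts, photograph a reagent-only run at every stage. If acidified chambers bubble or darken, leave out the quencher and TEAB in turn. Test the quench by adding unlabeled peptide after step 3, and increase time or Tris if it becomes tagged. In your real data, set TMT as a variable modification and count fully labeled matches separately from partly labeled ones.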